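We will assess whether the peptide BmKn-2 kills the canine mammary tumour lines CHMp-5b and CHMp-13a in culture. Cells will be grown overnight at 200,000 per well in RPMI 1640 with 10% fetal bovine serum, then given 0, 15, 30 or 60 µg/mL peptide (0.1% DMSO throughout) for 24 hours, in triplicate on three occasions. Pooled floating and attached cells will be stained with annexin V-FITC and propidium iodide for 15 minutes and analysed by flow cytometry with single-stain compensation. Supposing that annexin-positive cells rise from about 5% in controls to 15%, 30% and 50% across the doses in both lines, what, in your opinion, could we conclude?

The solvent is the first thing I would weigh, since DMSO can stress cells. However, 0.1% is about 14 mM, roughly a tenth of the level at which most lines begin to suffer over a day. It is also the same in every well, and your controls show only 5% positive cells with it present. It cannot plausibly explain a rise of 45 percentage points that follows peptide dose.

Next is whether the peptide could run short. At roughly 1.45 kDa, your doses are about 10, 20 and 40 µM. Assuming 1 mL per well, that is roughly 30 to 120 billion molecules per seeded cell, against several billion plasma membrane lipids. Serum supplies roughly 40 µM albumin, plus proteases, so the free concentration may be lower and fall during the day. That would reduce apparent potency, but would not create a false effect.

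The remaining issue is what annexin positivity means. BmKn-2 is a cationic, amphipathic peptide, and such peptides can permeabilise membranes in minutes, whereas apoptosis takes hours. Annexin enters leaky cells and binds phosphatidylserine inside, so double-positive cells at 24 hours could have died by either route. They are dead in both cases, and pooling the floaters keeps them in your count. Any that disintegrate completely would make you underestimate killing.

You could conclude that BmKn-2 kills both lines in a dose-dependent manner under these conditions, with about half the recovered cells dead or dying after 24 hours at 60 µg/mL. Report the annexin-only and double-positive fractions separately. A substantial annexin-only population would suggest apoptosis, although establishing that mechanism would need caspase evidence, and claiming tumour selectivity would need normal cells for comparison.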